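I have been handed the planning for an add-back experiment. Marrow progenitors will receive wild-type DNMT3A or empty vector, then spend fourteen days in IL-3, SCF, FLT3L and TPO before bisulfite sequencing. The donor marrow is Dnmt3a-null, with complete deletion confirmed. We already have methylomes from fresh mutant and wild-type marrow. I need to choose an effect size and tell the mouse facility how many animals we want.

Can I use the fresh deficit as the room available for rescue? That fails when the cells keep working DNMT3A, as Dnmt3b knockouts and R878H heterozygotes do. They recover some methylation on empty vector, probably because the cytokines sustain DNMT3A expression, and leave less for a construct to repair.

These donors have no DNMT3A to sustain. Their controls should finish close to fresh mutant marrow, so the ordinary calculation stands and I have no reason to request extra mice for a rising baseline.

I will select the hypomethylated regions from the fresh methylomes and take their means, M for mutant and W for wild type. The expected control is M, and the largest likely effect is W − M. I will choose the smallest share of that gap worth detecting and put it, with the variation between mice, into a standard power calculation.

At harvest I will score those same regions and compare add-back with the empty-vector arm already planned. The animal request can go ahead on that basis.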